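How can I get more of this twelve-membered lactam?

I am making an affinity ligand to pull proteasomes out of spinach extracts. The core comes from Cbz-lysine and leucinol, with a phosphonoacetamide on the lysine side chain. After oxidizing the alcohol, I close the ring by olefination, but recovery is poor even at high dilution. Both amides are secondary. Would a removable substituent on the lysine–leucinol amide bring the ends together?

Use a removable 2,4-dimethoxybenzyl (Dmb) group, but put it on the lysine ε-nitrogen. The leucinol nitrogen ends up on the aldehyde's α-carbon, and Dmb there can shut down cyclization, probably because crowding outweighs any help with folding. With ε-Dmb, yields around 80% are a reasonable expectation.

Go back to Nα-Cbz-lysine and treat it with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol overnight at 40 °C. Collect the solid, and only then acylate with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane. Attach leucinol with PyAOP/DIPEA and oxidize as before.

Feed the aldehyde over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending at about 5 mM, and leave it overnight at room temperature. Look for the monomer mass and a vinyl coupling of about 15 Hz. Four hours in 9:1 TFA/thioanisole at 50 °C strips both Dmb and Cbz.

Direct evidence on the two positions is thin, so try a small batch against your current precursor first.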